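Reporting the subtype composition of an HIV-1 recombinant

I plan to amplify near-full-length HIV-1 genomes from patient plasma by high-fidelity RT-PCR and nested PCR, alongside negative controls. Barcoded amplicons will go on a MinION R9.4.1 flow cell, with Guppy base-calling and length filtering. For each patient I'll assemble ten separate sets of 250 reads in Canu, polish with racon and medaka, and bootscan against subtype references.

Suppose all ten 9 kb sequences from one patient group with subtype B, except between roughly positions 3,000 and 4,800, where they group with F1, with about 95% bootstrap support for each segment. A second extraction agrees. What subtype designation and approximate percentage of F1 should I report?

Nanopore reads from R9.4.1 cells carry several percent error, but combining 250 reads and polishing removes most of it. What remains is typically well below 1%, mainly small homopolymer indels. Subtypes B and F1 differ by roughly 10% even in conserved pol, so those errors could not produce a continuous, well-supported 1.8 kb F1 segment, and your second extraction confirms the pattern.

Report a B/F1 recombinant that is approximately 20% F1 (1,800 of 9,000 bases) and 80% B. Give the approximate breakpoints in HXB2 coordinates, and use a numbered CRF name only if the breakpoints and phylogeny match that form. Otherwise, describe it as a unique recombinant form.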